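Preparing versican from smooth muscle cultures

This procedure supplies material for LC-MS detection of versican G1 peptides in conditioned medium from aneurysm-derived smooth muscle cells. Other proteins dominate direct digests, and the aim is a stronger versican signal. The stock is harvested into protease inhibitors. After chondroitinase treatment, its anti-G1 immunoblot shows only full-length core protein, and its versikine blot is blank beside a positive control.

All detectable G1 in this stock belongs to full-length versican. High-salt fractionation weakens G1 signals when cleavage has freed that domain from its glycosaminoglycans, as in aneurysm tissue. Here it remains attached, so ordinary enrichment applies.

1. Dialyse into buffer containing 150 mM NaCl at pH 7.5 and load onto DEAE, which binds the charged chains.
2. Run a salt gradient and collect the late glycosaminoglycan-rich peak, because G1 will travel with it.
3. Desalt, deglycosylate and trypsinise that pool, then measure G1 there, where fewer background peptides compete.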